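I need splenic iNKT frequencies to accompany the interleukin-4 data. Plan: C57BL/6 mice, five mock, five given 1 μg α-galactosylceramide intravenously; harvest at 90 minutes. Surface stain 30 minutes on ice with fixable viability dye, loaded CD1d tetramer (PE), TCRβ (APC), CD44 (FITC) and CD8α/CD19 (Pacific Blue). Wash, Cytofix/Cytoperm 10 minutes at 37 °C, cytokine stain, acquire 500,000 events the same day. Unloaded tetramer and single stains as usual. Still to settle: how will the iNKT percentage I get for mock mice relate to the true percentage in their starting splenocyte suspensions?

I first wonder whether warm fixation could erase the gate. The tetramer and antibodies have already bound during 30 minutes on ice, so later epitope damage matters little, and formaldehyde helps hold them in place. PE and APC generally tolerate ten minutes at 37 °C. Tetramer-positive cells typically sit roughly ten- to a hundredfold above background, so even a twofold dimming would lose few of them.

Could the cells die selectively? iNKT cells are sensitive to NAD released during tissue disruption, which triggers P2X7-dependent death on warming. However, mine stay cold through viability staining and first warm up in fixative, which should halt that process before appreciable loss. Activation-driven TCR downregulation could hide cells in treated mice, but the mocks have no such stimulus.

Does anything run short? At roughly 1–2% of splenocytes, 500,000 events give several thousand iNKT cells even after excluding debris, so counting error is only about 1–2% of the value.

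I therefore expect the mock percentage to closely match the true percentage in the starting suspensions, probably around 1–2%. I would report tetramer-positive, TCRβ-positive cells over all live singlet leukocytes, since using the CD8α/CD19-negative gate as the denominator would inflate the figure roughly threefold.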